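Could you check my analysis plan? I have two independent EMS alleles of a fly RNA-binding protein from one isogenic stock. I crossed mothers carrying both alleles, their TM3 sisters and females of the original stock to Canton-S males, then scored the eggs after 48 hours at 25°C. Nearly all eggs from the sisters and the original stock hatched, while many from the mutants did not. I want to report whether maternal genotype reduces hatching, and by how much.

A hasty verdict that these counts need embryo staging would discard a sound answer. That concern arises when the inbred parent hatches much worse than the balancer sisters, so that the deficit depends on the control chosen. One then stages timed embryos and compares genotypes with and without the background arrests. Both your controls hatch almost completely, so proceed as usual. Calculate hatching as one minus the fraction unhatched, and report the mutant's deficit against each control, with confidence intervals across replicate cages. Your two independent alleles also make unrelated induced mutations an unlikely explanation.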